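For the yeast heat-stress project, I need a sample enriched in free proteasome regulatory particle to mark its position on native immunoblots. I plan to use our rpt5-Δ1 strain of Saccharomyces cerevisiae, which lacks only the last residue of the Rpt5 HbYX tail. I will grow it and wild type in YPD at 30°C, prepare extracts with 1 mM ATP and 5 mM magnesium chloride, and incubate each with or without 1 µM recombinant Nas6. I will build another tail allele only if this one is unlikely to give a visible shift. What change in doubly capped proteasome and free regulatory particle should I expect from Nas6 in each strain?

We should start with what one missing residue does. The HbYX tail docks through its terminal carboxylate, which pairs with a lysine in a pocket of the core particle's alpha ring. Removing the last residue spoils that geometry, so this small deletion should largely disable one major anchor. The remaining tails can still hold the complex together, and with ATP and magnesium present we should have capped proteasomes for Nas6 to act on, perhaps alongside some extra free regulatory particle.

The obvious doubt is that Nas6 binds Rpt3, whereas our mutation is in Rpt5. If Nas6 needed the Rpt3 tail itself to be released by mutation, we would have the wrong allele. But it binds the adjoining C-terminal domain and opposes core binding sterically, in a way that depends on the conformation of the ATPase ring. The tails stabilize one shared interface, so losing the Rpt5 contact should give Nas6 more opportunity to interfere and make redocking less favourable. The defect need not lie next to its binding site.

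Would wild type fall apart as well? With all its anchors intact and ATP stabilizing the interface, it should largely resist. Endogenous Nas6 is also unlikely to have exhausted the mutant's response, since 1 µM should be a substantial excess over proteasome in an ordinary extract. Bound Nas6 may slightly alter migration of the released particle, but free regulatory particle normally carries this chaperone, so it remains a suitable marker. Our untreated lanes already distinguish the mutation's effect from that of added protein.

Let's use rpt5-Δ1 as planned, without building another allele. We should expect Nas6 to clearly reduce doubly capped proteasome and increase free regulatory particle in the mutant, with little change in either in wild type. I am fairly confident the shift will be visible, though less sure how complete it will be.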